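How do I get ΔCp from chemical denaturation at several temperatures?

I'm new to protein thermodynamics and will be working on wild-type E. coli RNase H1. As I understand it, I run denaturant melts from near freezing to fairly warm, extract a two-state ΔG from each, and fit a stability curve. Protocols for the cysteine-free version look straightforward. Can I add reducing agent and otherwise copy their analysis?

You need one important change: choose the fitting range for the wild type itself.

Its apparent ΔG flattens out below 15°C, where you would expect it to drop. This is established for guanidinium chloride melts monitored by CD at pH 5.5 with 1 mM TCEP, so adding reductant doesn't prevent it. The effect needs C63, which is why cysteine-free protocols never encounter it. ΔCp measures how strongly the stability curve arches, and a raised cold end makes it come out smaller.

Here is what I would do.

1. Using your exact construct and one buffer, collect replicate melts at 5°C and 10°C, plus at least five temperatures from 15°C up.

2. Extrapolate each two-state fit to zero denaturant.

3. Fit just the warmer group to ΔG = ΔHm(1 − T/Tm) − ΔCp[Tm − T + T ln(T/Tm)]. Use kelvin. Tm is the thermal midpoint and ΔHm is the enthalpy there.

4. Draw the prediction interval down through the cold temperatures and overlay your replicates.

5. Refit with everything and note the change in ΔCp.

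Under the conditions above, quote the warm fit. People have used that cutoff, but nobody has benchmarked its accuracy against fitting everything, and it leaves you fewer points.

In another buffer, let step 4 guide you. Set aside cold values that sit consistently above the interval, and keep those that track a tight prediction. A broad interval, or warmer values that are also distorted, can conceal a plateau. The overlay reveals a deviation without telling you its mechanism.

Don't count on leaving the tubes overnight, either, because the plateau survives that. Still slower equilibration and non-two-state unfolding are both unconfirmed possibilities.

When you write up a curve with a plateau, give the warm-range ΔCp first, followed by the all-points value and the cold measurements.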